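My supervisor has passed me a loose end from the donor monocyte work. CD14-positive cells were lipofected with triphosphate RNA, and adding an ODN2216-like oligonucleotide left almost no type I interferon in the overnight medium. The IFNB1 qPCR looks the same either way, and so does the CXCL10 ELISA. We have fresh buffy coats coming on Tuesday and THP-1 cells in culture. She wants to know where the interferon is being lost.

The message is there and the protein isn't, so translation comes first. I mustn't let CXCL10 talk me out of that, since it can be translated well while nearly everything else stalls.

I need untreated cells, RNA plus oligonucleotide, and RNA plus a mass-matched control with thymines for the terminal guanines, all with viability readings. The main job is a polysome profile at eight hours: 100 µg/ml cycloheximide, cytosolic lysate, 10–50% sucrose, and a 254 nm trace. I'll cut four fractions and give each identical foreign RNA before extracting. From RT-qPCR, I'll work out 2^(Ct_spike − Ct_target) and scale each transcript's values to sum to one. Flattened polysomes, with IFNB1 drifting up the gradient and CXCL10 down, would mean shutdown with escape.

Gradients need plenty of cells, so I'll begin with THP-1. That is also where the direct evidence lies, so the donor cells need their own check. They'll get ten minutes of 1 µg/ml puromycin at six hours, blotted against total protein, though that reports only overall synthesis. Normal translation would send me to secretion, turnover and assay interference.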